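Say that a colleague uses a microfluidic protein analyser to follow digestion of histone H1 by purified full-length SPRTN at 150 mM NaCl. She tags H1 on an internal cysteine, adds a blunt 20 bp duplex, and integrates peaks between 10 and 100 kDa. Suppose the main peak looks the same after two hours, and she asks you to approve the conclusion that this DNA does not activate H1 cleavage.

That conclusion should wait. Such duplexes activate SPRTN to trim roughly 2 kDa from H1's labelled C-terminus. A piece that small would lack her tag and fall below her window, and the remainder could share the intact peak, though this is unconfirmed. She should repeat the digest with Cy5 at the C-terminal tip and free dye removed. Have her try a Tris-Tricine gel, retain the front, and scan whole lanes unstained. If a small peptide accumulates beyond the no-DNA and inactive-enzyme controls, she should report activation.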